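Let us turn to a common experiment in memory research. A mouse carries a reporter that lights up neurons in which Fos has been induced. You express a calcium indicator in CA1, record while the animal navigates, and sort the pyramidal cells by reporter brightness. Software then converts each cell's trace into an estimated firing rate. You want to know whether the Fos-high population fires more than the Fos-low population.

Your data are made in two stages: the cell fires, and each spike becomes a change in fluorescence. When you use one set of inference settings, you assume that the second stage is alike in all cells. But in slices, the same spikes produce smaller transients in Fos-induced CA1 cells. Their kinetics and intrinsic electrical properties look ordinary, so neither will warn you. Sharing a field of view will not protect you either.

Expect, then, to undercount the Fos-high group. Equal signals suggest that it fires more, or in a different pattern. A larger Fos-high signal probably understates the gap, and a smaller one is ambiguous.

How big is the bias? You have to measure it, because no portable correction exists. Patch adjacent induced and non-induced cells in current clamp and image them with your own indicator and expression method. Drive known numbers of spikes, bursts included. At each number, compare the peak, integral and decay of ΔF/F. Now divide the integral per spike in induced cells by that in non-induced cells, and call the answer g.

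If responses add roughly linearly, take your high-to-low ratio of integrated ΔF/F per second and divide it by g. Suppose, just for the arithmetic, that the ratio is 1.2 and g is 0.75. The firing ratio is then 1.6. Carry the uncertainty through across animals, and report a range if g shifts with spike number. Then feed the calibration traces to your software at in vivo noise levels and see what fraction of each group's spikes survives detection.

Report the rate, amplitude, duration and integral of transients individually, since Fos-high cells may differ mainly in duration. If you find a tie and cannot calibrate, say that true Fos-high firing may be higher, and explain why.

Remember that this rests on limited slice evidence from young mice. Do not presume it for other regions, reporters or indicators, and use electrodes to tell number from pattern during behaviour.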